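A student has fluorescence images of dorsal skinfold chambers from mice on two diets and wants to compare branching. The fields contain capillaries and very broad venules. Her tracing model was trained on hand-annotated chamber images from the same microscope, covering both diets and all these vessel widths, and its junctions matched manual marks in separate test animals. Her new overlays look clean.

**1. What is the usual approach, and its flaw?**
One reviews the overlays and compares automated counts. This can miss severe overcounting when a model trained on chick membrane and fundus photographs turns unfamiliar thick vessels into meshes, adding junctions but little length.

**2. Does that concern apply here?**
No. Her model learned from this image type, broad venules included, and its junctions were already checked on separate animals.

**3. What should she do?**
She should use the exported counts, summarize them per mouse, and compare the diets as planned.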